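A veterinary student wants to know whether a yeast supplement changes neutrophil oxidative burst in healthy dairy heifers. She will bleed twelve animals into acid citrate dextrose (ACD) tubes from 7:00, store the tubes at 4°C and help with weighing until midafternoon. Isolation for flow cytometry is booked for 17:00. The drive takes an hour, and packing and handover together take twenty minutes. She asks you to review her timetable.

Question 1: Chilling blood until evening is the usual plan, so why does it fail?

Answer: Neutrophils enter apoptosis despite the cold. Expect roughly a third to be apoptotic by twelve hours, with burst weakened from about six.

Question 2: Would EDTA tubes help?

Answer: No, neither anticoagulant preserves the cells all day.

Question 3: What should she arrange?

Answer: She should book a driver and start isolation by 10:00, three hours after the first bleed. Subtracting eighty minutes for packing, travel and handover, plus a twenty-minute margin, means finishing bleeding by 8:20.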